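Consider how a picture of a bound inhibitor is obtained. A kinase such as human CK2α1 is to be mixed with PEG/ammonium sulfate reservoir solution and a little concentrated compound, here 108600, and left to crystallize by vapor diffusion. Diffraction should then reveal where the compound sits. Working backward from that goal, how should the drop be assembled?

Ligand density requires diffraction, diffraction requires crystals, and crystals grow from everything pipetted into the drop. Adding 0.2 µl of stock to 2 µl makes the stock about 9% of the total, so its solvent is itself a crystallization condition.

For this pair, that condition is decisive. DMSO dissolves 108600 but yields heavy precipitate without crystals. A vehicle of 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0 yields inhibitor-bound plates. Therefore, dissolve the compound at 10 mM in that vehicle and add 0.2 µl per 2 µl drop.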